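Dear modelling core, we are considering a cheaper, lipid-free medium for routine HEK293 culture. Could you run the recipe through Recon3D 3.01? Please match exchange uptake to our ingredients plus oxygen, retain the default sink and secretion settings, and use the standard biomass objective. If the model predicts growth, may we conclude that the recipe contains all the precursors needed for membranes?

Thank you for the request. A test of sufficiency works only if the ingredients under test are the sole inputs. When a simulation has another way to obtain material, it can pass an incomplete recipe and disguise its own missing reactions as well.

Your settings leave a triglyceride sink able to feed the cells. It provides the generic phospholipid chains Rtotal, Rtotal2 and Rtotal3, which this release cannot synthesise. Predicted growth would thus rest on the very kind of nutrient you hope to omit. Closing the sink is not enough, since the model would then reject every lipid-free recipe.

We propose to close sinks and demands and repair the network first. We would add a reversible cytosolic step making four Rtotal-CoA from one molecule each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, using an isomer of the last that human cells can make. Two more reversible steps would link Rtotal-CoA with Rtotal2-CoA and Rtotal3-CoA. After verifying each donor and excluding ATP or carbon production without nutrients, we would test your recipe for feasibility, which you should then confirm in culture.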